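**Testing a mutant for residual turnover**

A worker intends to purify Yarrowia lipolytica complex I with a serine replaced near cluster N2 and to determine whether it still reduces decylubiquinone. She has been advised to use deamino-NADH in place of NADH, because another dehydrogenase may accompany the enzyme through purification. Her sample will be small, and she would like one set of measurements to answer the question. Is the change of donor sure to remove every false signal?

No. It largely removes the false rate but leaves a small background, and it should be her default. The alternative dehydrogenase NDH2 can co-purify with Yarrowia complex I through nickel-affinity and size-exclusion chromatography, even when a native gel looks homogeneous. Because NDH2 is largely insensitive to piericidin A, an inactive mutant assayed with NADH can appear both active and resistant. Complex I oxidizes deamino-NADH, whereas NDH2 uses it poorly. The remedy is established for purified NDUFS2 R121M, and since it acts on the contaminant, it is expected to serve for her mutant too.

1. Prepare 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS and 200 µM decylubiquinone, and hold it at 32 °C.
2. Add enzyme to 0.5 µg/mL. Set up mutant and wild type, each with and without 1 µM piericidin A.
3. Start the reactions with 200 µM deamino-NADH and follow absorbance at 340 nm minus 380 nm.
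4. Divide the decrease per minute by 4.81 mM⁻¹ cm⁻¹ and the path length in centimetres. This gives µmol per minute per mL, and dividing by 0.0005 mg/mL gives specific activity.
5. Compare the mutant with inhibited wild type, which defines the background.

A piericidin-sensitive rate above that background is residual complex I activity. An insensitive rate that persists above it calls for investigating true resistance or side reactions at the flavin site.

The contaminant itself can be sought by running 20 µg of enzyme on 10–20% SDS-PAGE and identifying any extra band near 60 kDa by mass spectrometry, although a missing band does not guarantee that its activity is absent. Her scarce protein is better spent on the assay. She should run the four deamino-NADH conditions and report no detectable quinone reductase activity if the mutant does no better than inhibited wild type.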